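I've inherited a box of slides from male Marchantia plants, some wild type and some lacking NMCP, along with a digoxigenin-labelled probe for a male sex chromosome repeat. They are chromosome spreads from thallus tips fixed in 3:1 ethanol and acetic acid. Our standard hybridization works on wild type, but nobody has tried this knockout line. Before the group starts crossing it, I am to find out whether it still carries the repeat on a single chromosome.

A lamina mutant and a protocol tested only on wild type make me think about fixation first. When nuclei are fixed in formaldehyde, a concentration that gives good wild-type spots can leave an NMCP knockout blank, however abundant the repeat. If I were preparing sorted nuclei to measure position, I would start both genotypes at 0.1%.

These tips went into ethanol and acetic acid, though. That fixative does not crosslink, and the material has never seen formaldehyde, so there is no concentration to lower. Spreads like these are exactly what I would use to check that a target is present, and my question doesn't require preserved nuclear shape.

I'll run the standard hybridization as written. I will pick slides with well-separated metaphases, process both genotypes together, and include a slide without probe to judge antibody background. After denaturation, overnight hybridization and the usual washes, I'll detect the digoxigenin and counterstain with DAPI. Then I can count labelled chromosomes in each complete spread, with wild type as my positive control.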